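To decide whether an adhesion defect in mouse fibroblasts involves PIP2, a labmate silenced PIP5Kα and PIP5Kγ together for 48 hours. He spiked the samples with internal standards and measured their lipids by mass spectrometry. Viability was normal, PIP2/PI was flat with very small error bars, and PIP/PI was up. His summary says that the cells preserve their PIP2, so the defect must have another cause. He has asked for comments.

The summary assumes that PI per cell stayed constant. Silencing both isoforms can lower PI while cells remain viable. The evidence for this is narrow and the cause unknown, so he needs to test it in his fibroblasts.

A ratio changes by the fold change of its numerator divided by that of its denominator. Were PI and PIP2 each to fall by 20%, PIP2/PI would stay put, while unchanged PIP would read 25% high. Small error bars cannot expose this, and internal standards correct only for recovery. I recommend these steps.

1. Divide PI by its internal standard alone, and compare identically seeded control and silenced dishes within each experiment. Use cell counts or protein to help separate fewer cells from less PI per cell. This check matters most. If the confidence interval rules out any shift that would alter the conclusion, keep the more precise PI ratios.

2. If PI shifts, stop treating those ratios as amounts. Report each lipid against its standard and an independent measure of input.

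3. Find the coefficient of variation (CV) of those values in controls. Detecting a fractional change d with 80% power takes about 16 × (CV/d)² replicates per group, so a 30% CV and a 20% loss would require 36. Protein, loading controls and other phospholipids may all be too noisy. If so, report PIP2 as undetermined.

4. Move to a pan-PIP5K inhibitor for about 30 minutes. Titrate it in the fibroblasts, since cells may need micromolar doses, a thousand or more times what purified enzyme needs. Recheck PI throughout, especially near the solubility limit. Confirm with a second compound, remembering that related inhibitors can share off-target effects.

5. Consider compensation only once PIP2 abundance is shown to be maintained, and then blot for the remaining isoforms.

For now, PIP2 loss remains a possible cause of the adhesion defect.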